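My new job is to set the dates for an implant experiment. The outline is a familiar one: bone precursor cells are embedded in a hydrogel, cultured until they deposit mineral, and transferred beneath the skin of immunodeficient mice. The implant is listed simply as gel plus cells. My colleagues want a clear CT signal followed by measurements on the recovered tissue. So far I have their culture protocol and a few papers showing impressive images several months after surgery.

I am tempted to choose a late date, on the idea that mineral seeds more mineral. With only gel and cells, however, the trend can run the other way. Deposits that are visible for the first three weeks may be resorbed after about five, and a long wait could cost us the whole measurement.

So I start by confirming that nobody intends to add BMP-2 or another osteoinductive factor. I also read the methods behind those impressive images. If their implants received BMP-2, only the controls without it are a guide for us.

Next I ask whether the target has to last. If we need months of signal, trabecular bone or marrow, we should add BMP-2 at implantation. Host cells may then supply some mineral, so I would verify its origin if that affects the conclusion.

Otherwise, I book scans for weeks 1, 2 and 3 and finish all terminal work by week 3, without counting on any growth.

Early scans need early contrast. I will ask for supersaturated calcium and phosphate in the osteogenic medium during the first three days of induction, remembering that some of this mineral may be chemical precipitate. A scan before surgery will confirm visibility, though it cannot promise persistence.

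The evidence for these dates is slight, and donor, gel and mineral load could all move them. I will therefore follow a small pilot weekly through week 5, using an unchanging threshold and a hydroxyapatite phantom. For each implant, content is mineralized volume times mean mineral density, and retention is current content divided by baseline content. I will put the endpoint ahead of any marked fall and check the explants for mineral by histology.

I will not reuse this calendar for bone defects, dense ceramics or constructs that release growth factors.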